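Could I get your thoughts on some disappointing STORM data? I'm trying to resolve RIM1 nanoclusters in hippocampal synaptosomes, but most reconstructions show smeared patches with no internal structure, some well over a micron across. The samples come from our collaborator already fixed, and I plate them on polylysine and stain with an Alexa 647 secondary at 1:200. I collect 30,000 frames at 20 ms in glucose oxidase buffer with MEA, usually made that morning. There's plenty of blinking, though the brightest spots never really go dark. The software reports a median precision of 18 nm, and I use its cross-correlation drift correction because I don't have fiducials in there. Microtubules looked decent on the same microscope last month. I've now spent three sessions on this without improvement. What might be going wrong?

Most likely you're imaging clumps of synaptosomes, with too many fluorophores on at once. A single synaptosome is about 0.5 to 1 µm across and its active zone only a few hundred nanometers. Spots that never go dark suggest overlapping emitters, which smear reconstructions while still giving respectable precision values. I'd work through these in order.

1. Check for clumps in widefield. If the patches are already large there, the sample is responsible. Ask how your collaborator fixes, because formaldehyde clumps synaptosomes even in suspension, and crosslinked clumps won't separate. Request fixation after plating, or in suspension with 2 to 2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, in PBS without Tris for 10 minutes, then 50 mM glycine for 30 minutes at 4°C. EGS quenches fully and adds no visible clumping, but check that your RIM1 antibody tolerates it. Minimize pelleting and delays, which aggregate even unfixed synaptosomes. For existing samples, triturate gently, spin at 500 to 1,000 g for two minutes, and plate the supernatant five to ten times more dilute, though this may bias which terminals you see. Stain a blank coverslip too, to exclude antibody aggregates.

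2. Look for overlapping blinks in the raw frames. Pump at full 640 nm power until blinks separate, then acquire at several kW/cm² in TIRF or HILO, leaving the 405 off until events thin out. If it's still crowded, titrate the primary down and try the secondary at 1:1,000, spun beforehand. Refitting existing data without the early frames, using a multi-emitter model, may rescue some.

3. Test for drift by coloring localizations by time. A color gradient in the same direction across all patches means the correction failed. Add 100 nm gold fiducials regardless, and let the stage settle for 20 minutes.

4. Suspect the buffer if blinking worsens through the session, since glucose oxidase acidifies it in air. Mix it just before imaging with 50 to 100 mM MEA at pH 8, seal the chamber and replace it every hour or two.

Next session, co-stain for Homer1 and select isolated RIM1 spots with a single partner. Small aggregates can mimic these pairs, so stain another coverslip for the largely exclusive markers VGLUT1 and VGAT, where double positives suggest clumps. Face-on active zones show nanoclusters best. If those still smear, run microtubules in the same buffer: poor results implicate the buffer or microscope, while good ones point to fixation or the RIM1 antibody.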